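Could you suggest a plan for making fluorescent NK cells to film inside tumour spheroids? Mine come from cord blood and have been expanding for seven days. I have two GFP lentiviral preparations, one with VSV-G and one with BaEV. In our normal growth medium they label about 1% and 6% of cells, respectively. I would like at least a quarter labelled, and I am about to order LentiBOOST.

Your two envelopes matter because NK cells have many receptors for BaEV and few for VSV-G. Thickening the medium can boost BaEV labelling roughly five- to eightfold, apparently harmlessly, but barely helps VSV-G. Skip LentiBOOST, which is weaker and offers no added gain. Use a viscometer at 37°C to find the methylcellulose concentration giving 3 centipoise, the approximate optimum. Incubate cells and BaEV vector at that final concentration for 24 hours, then wash. Your cord blood cells may respond differently, so compare GFP and viability against normal medium on day nine.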